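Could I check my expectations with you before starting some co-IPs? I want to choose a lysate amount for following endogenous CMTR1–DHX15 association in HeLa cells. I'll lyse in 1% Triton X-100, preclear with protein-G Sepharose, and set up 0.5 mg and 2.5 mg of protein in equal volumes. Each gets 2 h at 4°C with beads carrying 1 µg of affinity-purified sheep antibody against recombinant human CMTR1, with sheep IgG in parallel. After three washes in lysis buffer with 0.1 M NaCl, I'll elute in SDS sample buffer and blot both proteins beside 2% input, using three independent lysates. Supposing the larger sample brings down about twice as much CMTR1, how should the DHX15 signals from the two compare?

Five times the lysate giving only twice the CMTR1 suggests that the antibody is nearing saturation, so bound DHX15 should follow the CMTR1 captured. Could DHX15 simply stick to the beads or antibody? That background would tend to rise with lysate amount, but you preclear, and sheep IgG at each amount will reveal it, so it shouldn't mislead you. A weak complex might survive somewhat better in the more concentrated lysate, though both samples get the same washes. With exposures in the linear range, expect roughly twice as much DHX15 above IgG background from the 2.5 mg sample, giving a similar DHX15-to-CMTR1 ratio in both.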